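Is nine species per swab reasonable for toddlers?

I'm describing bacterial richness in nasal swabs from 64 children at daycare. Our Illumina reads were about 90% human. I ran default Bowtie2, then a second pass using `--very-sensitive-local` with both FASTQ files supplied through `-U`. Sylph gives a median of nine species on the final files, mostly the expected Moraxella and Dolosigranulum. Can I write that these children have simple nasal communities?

Best answer: Not yet, because nine may say as much about your second pass as about the children. That configuration can leave nasal samples with around one-third of their default-filter species count. Seeing the expected dominant genera offers little reassurance, as the losses fall mainly on rare organisms and overall composition barely shifts.

You can measure this directly. Take the reads from before the second pass and prepare a default end-to-end version and a sensitive, unpaired version, both against T2T-CHM13. Drop a pair whenever either mate aligns. Use the same Sylph database and options, then work out 1 − (sensitive species / default species) for every child. Merely swapping human references is unlikely to help, since the drop follows the alignment settings.

Whether the missing species are real is unsettled. For any that matter, map the rejected reads to both genomes. Whole-read bacterial hits scattered along the chromosome suggest real loss, while stronger human hits suggest a spurious call.

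Give both counts in your paper, and call the communities simple only relative to samples filtered the same way.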